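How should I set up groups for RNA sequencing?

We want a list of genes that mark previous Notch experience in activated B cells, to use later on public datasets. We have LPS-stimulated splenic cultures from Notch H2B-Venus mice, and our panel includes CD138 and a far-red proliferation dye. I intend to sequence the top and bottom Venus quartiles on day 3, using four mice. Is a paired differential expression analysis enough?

Pairing is fine, but those gates risk giving you a plasmablast signature labeled "no Notch." Dim cells have often divided more, and even within one generation, higher CD138 goes with more Venus-low cells. Some may descend from the roughly half of marginal zone cells that start dim, express high Hes1 and seem primed to differentiate.

Before buying libraries, tabulate Venus-low fractions by CD138 bin within each division peak. Then sort bright and dim cells from the same peak and bin. Check Hes1 and Dtx1 in both, bearing in mind that other pathways affect them and that Notch targets fall in plasma cells.

Matching still cannot establish history, so pilot separate cultures of follicular, bright marginal zone and dim marginal zone founders, splitting at the histogram valley. Compare background-subtracted Venus after n divisions with F0/2^n, where F0 is the founder signal, using only predictions above background. Lower values suggest extra loss, and higher ones suggest synthesis. Check this yourself, because the evidence is correlative and from one line.

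Build your contrast from known founders, matched for division and CD138, and confirm Notch dependence independently.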